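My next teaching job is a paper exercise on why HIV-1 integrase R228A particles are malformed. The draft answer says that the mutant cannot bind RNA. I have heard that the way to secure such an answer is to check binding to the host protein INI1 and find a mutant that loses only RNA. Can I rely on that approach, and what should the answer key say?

Without the INI1 check, my students will see lost RNA binding next to malformed particles and conclude that one causes the other. But R228A loses both TAR and INI1 binding in the isolated C-terminal domain. The full-length mutant loses INI1 in cells, and its virions lack detectable INI1. The draft picks one of two losses without grounds for choosing.

I can rely on a direct binding test to expose the second loss. I can't promise that a hunt for an RNA-only mutant will turn one up. K264A/K266A and R269A/K273A are tempting substitutes, but each impairs both interactions about equally in the isolated domain. K244A, W235E, W235K and W235A don't qualify either.

I'll have the class design the test on paper in four steps.

First, they should compare the isolated domain's binding to TAR and INI1 in parallel Alpha proximity assays. They need INI1 residues 183–304, since 183–265 binds poorly. They also need 100 mM NaCl, since 500 mM weakens TAR binding while sparing INI1.

Second, they should specify a triplicate INI1 pull-down at subsaturating input, with equal amounts of full-length candidate, wild type, W235F and W235E. W235F keeps both interactions, and W235E loses both. Substituting LEDGF earns no credit, because W235E binds it well.

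Third, if a candidate loses RNA but binds INI1 near wild type while W235E fails, they should require an immunoblot showing INI1 in its virions.

Fourth, they should say what follows if no candidate passes. Assigning the defect to RNA would then take independent evidence.

I'll replace the draft answer with this: “The region around R228 matters for normal particle formation. R228A disrupts both RNA and INI1 binding, so its defect cannot be assigned to RNA alone.” Full marks will go to students who name both losses.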